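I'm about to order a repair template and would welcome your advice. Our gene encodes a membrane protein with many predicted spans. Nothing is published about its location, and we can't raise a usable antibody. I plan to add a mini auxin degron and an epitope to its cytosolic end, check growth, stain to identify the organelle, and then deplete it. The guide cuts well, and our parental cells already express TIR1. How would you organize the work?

Most people would use that one line for everything, but the degron may leave the bulk of the protein in an earlier secretory compartment. A minor, properly delivered pool can sustain growth, so you could pass your checks and name the wrong organelle.

Order two templates that differ only by the degron, using an epitope of about 1–4 kDa, and edit in parallel. Determine the location in the epitope-only cells, with markers and across the cell cycle.

Before adding auxin, compare the lines. Measure what proportion of each cell's background-corrected signal overlaps the endoplasmic reticulum, Golgi and apparent destination, and look for differences beyond clonal variation. Blot them together to check processing. Evidence on how widespread this effect is remains slim, and your lines may agree. If they don't, work from the small tag while testing a second insertion site.

Then deplete in the degron line, requiring normal untreated behavior, efficient loss, degron-free rescue and a matching independent knockdown. Your controls should include untreated degron cells and parents given auxin.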